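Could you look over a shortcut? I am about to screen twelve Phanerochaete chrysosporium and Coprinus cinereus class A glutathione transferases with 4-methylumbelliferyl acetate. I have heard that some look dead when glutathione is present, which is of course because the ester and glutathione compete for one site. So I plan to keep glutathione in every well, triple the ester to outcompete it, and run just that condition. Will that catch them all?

These enzymes cleave the ester slowly without glutathione, and 5 mM glutathione boosts some isoforms but leaves others undetectable. Overlapping sites are the probable explanation, but a weak signal buried in higher background would look similar. Extra ester also raises that background, so you cannot count on your shortcut.

Run all twelve at 200 µM ester, once without glutathione and once with 5 mM. Pair each condition with its own enzyme-free blank and compare initial rates. This recovers the missed isoforms under either explanation. Accept any enzyme that clearly exceeds either matching blank.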